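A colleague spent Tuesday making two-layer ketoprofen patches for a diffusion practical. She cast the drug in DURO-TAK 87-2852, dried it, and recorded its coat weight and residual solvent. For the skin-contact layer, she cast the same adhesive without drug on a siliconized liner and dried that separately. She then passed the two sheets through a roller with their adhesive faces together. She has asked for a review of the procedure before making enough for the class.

Preparing layers separately and laminating them is the standard approach, and it has a weakness when the skin layer is a cured silicone gel. Such a gel grips an acrylic matrix poorly and may be left behind at removal. The remedy in that case is to spread the uncured silicone on the thoroughly dried matrix and heat-cure it in position.

Both of her layers, however, are the same acrylic pressure-sensitive adhesive. They remain tacky after drying and bond readily to each other under pressure. The only silicone is the release coating on the liner, which is supposed to peel away. There is no gel to anchor and no platinum cure to protect, so her procedure is appropriate.

She should make the class batch the same way, drying each sheet to its solvent specification and rolling the faces together with even pressure to exclude bubbles. She can then punch the patches and carry out the routine content and peel checks. Recording the assembly date is sensible, because drug will gradually diffuse into the initially blank layer.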